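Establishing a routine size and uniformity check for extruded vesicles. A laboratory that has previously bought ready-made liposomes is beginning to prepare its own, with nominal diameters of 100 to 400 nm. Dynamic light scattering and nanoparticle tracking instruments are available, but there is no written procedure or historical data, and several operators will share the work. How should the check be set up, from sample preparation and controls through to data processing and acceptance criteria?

Use DLS for every batch, and NTA for initial characterisation and troubleshooting, since it depends more on the operator.

1. Standardise the preparation, including lipid concentration, passes (typically 21) and temperature (at least 10 °C above the lipid transition).
2. Dilute to about 0.1 mg/mL in the preparation buffer, filtered at 0.1 µm. Don't filter the vesicles. Confirm once that halving the concentration leaves the size unchanged.
3. Run a buffer blank and certified 100 nm beads each session, expecting the certified hydrodynamic size range and PDI below 0.05.
4. Equilibrate at 25 °C for two minutes and take three readings with a fixed angle and the correct viscosity. Report cumulant Z-average and PDI, and keep the correlograms.
5. For NTA, record five 60-second videos at 20 to 100 particles per frame with fixed settings. Fit by iterative maximum likelihood, then compare the mean with Z-average and variance over mean squared with PDI. Keep the results number-weighted, with separate limits, because hollow sphere conversion to intensity for 90° DLS can make broad batches look uniform. At other angles, try both weightings on several batches before choosing.
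6. Provisionally accept replicate diameters within 5%, with PDI below 0.1 to 0.15 for 100 nm pores and 0.2 for 200 nm. Expect roughly 110 to 140 nm from 100 nm pores, while 400 nm pores give broad populations, often below the pore size.
7. After 10 to 20 batches per formulation across operators, set warning and action limits at two and three standard deviations.

If a batch fails, measure a fresh dilution, then re-extrude through a new membrane.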